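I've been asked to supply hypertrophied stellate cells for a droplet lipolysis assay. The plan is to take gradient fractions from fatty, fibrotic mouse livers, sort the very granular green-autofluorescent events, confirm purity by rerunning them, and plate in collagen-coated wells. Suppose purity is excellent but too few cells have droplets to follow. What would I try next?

My instinct would be to demand still more granularity. But that is only a surrogate for what I want, and if failing cells score highest on a surrogate, greater stringency just buys more of them.

That fits these cells. The highest-scatter ones mostly emerge opaque, probably damaged, with green spread through the cytoplasm. A rerun still counts them as positive. Tightening upwards would therefore cost me more mice without supplying the droplets.

I should go down instead, capping side scatter and keeping the medium band. I'll resolve it on a linear axis, from the 561 nm laser if we have one. Microscopy of 100–200 cells per band should show where opaque cells begin to dominate, and the cap goes there. Since only about half will be intact, I'll sort two to three times the assay's requirement before handling losses.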